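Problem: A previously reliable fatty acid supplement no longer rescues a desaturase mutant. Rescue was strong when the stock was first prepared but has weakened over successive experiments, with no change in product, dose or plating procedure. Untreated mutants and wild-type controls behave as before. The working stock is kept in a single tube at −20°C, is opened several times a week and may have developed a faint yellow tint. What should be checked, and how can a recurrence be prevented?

The stock has most likely oxidised. Repeated warming and exposure to air degrade unsaturated fatty acids despite storage at −20°C, and both the gradual decline and the yellowing fit. Replace it.

To confirm, test the old stock, a stock from an unopened vial and vehicle alone on one synchronised batch of mutants, using plates made on the same day. Include wild type on each. The possibilities, in order, are:

- The working stock has oxidised. Fresh material should restore rescue, and poor wild-type growth on the old stock would suggest toxic breakdown products.
- The lipid has come out of solution, lowering the delivered dose. Look for crystals or a film, then warm briefly and mix until clear. If that restores rescue, solubility was the problem.
- The source material has also degraded. Suspect this if a stock remade from the original opened bottle fails while the unopened vial works, and discard the bottle.

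If even new material fails, measure fatty acids in the lawn and washed worms by GC of their methyl esters. Little supplement in either points to delivery, so check plate age and agar temperature. Good uptake without rescue is a reason to thaw the mutant afresh.

To prevent a recurrence, buy small vials and divide each into single-use portions on opening. Keep free acids in ethanol in amber glass with PTFE-lined caps, under nitrogen or argon, ideally at −80°C, and replace them about every three months. Store sodium salts dry and make aqueous solutions on the day. Let vials reach room temperature before opening so that moisture does not condense inside.

Add the lipid once the agar has cooled to about 55°C, keep plates dark and use them within a week or so. Record the rescue achieved with each batch to catch drift early, and repeat any recent experiments whose conclusions rest on weak or absent rescue.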